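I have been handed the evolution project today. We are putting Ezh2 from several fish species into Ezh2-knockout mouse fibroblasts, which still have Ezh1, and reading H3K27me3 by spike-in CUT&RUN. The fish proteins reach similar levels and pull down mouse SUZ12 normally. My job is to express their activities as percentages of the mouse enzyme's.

Ordinarily I would subtract empty vector, but that could shortchange the weaker fish enzymes. EZH1 can build up without EZH2 and drop once even inactive EZH2 returns, so unrescued cells may have extra background methylation.

I will therefore include catalytically dead mouse EZH2, matched for expression and assembly, as my zero. Using normalized signal at fixed targets, each replicate's score becomes 100 × (fish − dead)/(mouse wild type − dead).

I cannot assume fibroblasts compensate this way, so I will blot EZH1 and see where empty vector lands on that scale.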